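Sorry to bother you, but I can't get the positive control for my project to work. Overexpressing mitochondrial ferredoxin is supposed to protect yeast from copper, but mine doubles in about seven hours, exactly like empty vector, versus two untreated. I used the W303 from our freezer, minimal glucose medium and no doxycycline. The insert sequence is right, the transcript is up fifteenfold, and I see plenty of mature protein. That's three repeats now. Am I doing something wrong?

Probably not, since your expression checks look fine. My best bet is strain background, so move your construct into BY4741. Extra ferredoxin only helps if ferredoxin is what limits growth. I'd consider these causes, in order:

- W303 has functional Hap1, a regulator of respiratory genes, which can mask this protection, possibly by giving the mitochondria spare capacity. BY4741 is defective in Hap1, and that mild weakness makes the rescue visible.
- The copper dose may need adjusting, since damage to other targets could hide a rescue. A seven-hour doubling time is suitable in BY4741, but include milder doses giving three to four hours.
- Your stock may be petite, which disturbs iron-sulfur metabolism. Streak it and your transformants on glycerol, and replace them if they don't grow.

One plate can separate the first two. Run both strains with empty vector and your construct across six copper concentrations, including zero, using three fresh transformants each and starting exponential cultures at an OD600 of 0.1. Match the original medium, because pH and amino acids change copper availability.

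Rescue only in BY4741 points to background, while rescue in W303 at lower copper points to dose. If neither works, request the original strain and plasmid, and meanwhile use multicopy CUP1 to show that your assay can detect protection. If you must stay in W303, test a partial loss-of-function ferredoxin allele instead, looking for sensitivity at a copper dose that barely slows the wild type.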